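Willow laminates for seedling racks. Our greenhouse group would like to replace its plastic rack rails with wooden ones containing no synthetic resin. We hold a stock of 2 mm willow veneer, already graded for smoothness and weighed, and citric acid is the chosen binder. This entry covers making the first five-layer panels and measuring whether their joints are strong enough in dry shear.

Put the acid on just one of the two surfaces that meet at each joint. The settings below come from poplar, so treat them as provisional for willow.

1. Spray the tops of four sheets with 50% aqueous citric acid at 134 g/m². Shield their undersides and leave the fifth sheet clean. Covering everything seems thorough, but two equally coated poplar faces tend to come badly apart, for reasons still unconfirmed.
2. Pencil a mark on each sprayed side, then dry for six hours at 60 °C. The marks help you catch an inverted sheet.
3. Stack with marks upward, grain aligned and the clean sheet last, so that acid always meets untreated wood.
4. Press at 180 °C: 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5. The acid reacts with the wood's own polymers, which makes close contact essential.
5. Examine sawn edges and test dry shear on replicate panels. Require 1 N/mm² or more, because success with poplar does not guarantee success with willow.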